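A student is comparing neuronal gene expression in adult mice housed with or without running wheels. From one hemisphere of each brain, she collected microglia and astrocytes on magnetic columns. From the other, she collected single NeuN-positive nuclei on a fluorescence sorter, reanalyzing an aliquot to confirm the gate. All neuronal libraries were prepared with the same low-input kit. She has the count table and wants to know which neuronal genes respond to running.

Start with where the reads come from. If a fraction f of a sample's RNA is non-neuronal, a gene's measured abundance is approximately (1 − f)N + fC, where N and C are its abundances in neuronal and contaminating RNA. A change in f between groups therefore produces an apparent change of Δf × (C − N), even without regulation.

That term matters when neurons are defined as whatever passes through a column after labeling with a non-neuronal antibody cocktail. Purity can reach 90%, but poorly labeled endothelial cells or oligodendrocytes also pass. Laboratories get mixed results, so a marker check decides whether to add CD31 MicroBeads or try prior anti-O4 depletion.

Here, each nucleus was collected because it carried NeuN. Unlabeled material was discarded, so that route of contamination is absent. With f small, the measurement is close to N for genes that neurons express well.

She should proceed as usual without extra depletion: inspect cell markers during routine quality control, normalize the counts, and test runners against controls with mice as replicates.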